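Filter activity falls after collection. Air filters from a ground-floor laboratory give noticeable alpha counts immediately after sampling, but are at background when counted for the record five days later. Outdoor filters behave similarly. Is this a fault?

No, this is the normal behaviour of radon and thoron decay products, which attach to airborne particles and collect on any air filter. They occur outdoors as well as indoors, and are often higher on ground floors because radon enters from the soil.

The radon products decay with an effective half-life of roughly 30 to 40 minutes and are essentially gone after four hours. The thoron products follow lead-212, with a half-life of 10.6 hours, so they take several days. After five days, less than a thousandth of that remains. Long-lived alpha emitters such as uranium, plutonium or americium would still be there, so your delayed count is the right one to record for them. Report it as below the detection limit, stating that limit.

If you want confirmation, count one filter immediately and again after one, four and 24 hours. You should see a steep fall followed by a slower tail. Keeping those figures also gives you a normal pattern to compare against if you ever need an early answer after a spill, although the starting level varies with weather and ventilation.

Carry on as you are. The delayed count would only be unsuitable if the laboratory handles short-lived alpha emitters, such as radium-224 or astatine-211. If you want to know the room's radon level, use a three-month passive detector.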